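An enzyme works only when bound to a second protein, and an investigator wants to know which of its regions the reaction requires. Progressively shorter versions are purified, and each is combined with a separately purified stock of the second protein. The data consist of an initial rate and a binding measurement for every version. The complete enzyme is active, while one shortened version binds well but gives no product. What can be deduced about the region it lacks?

With partner and substrate saturating, the rate is v = E × f × k, where E is total enzyme, f is the fraction in working complexes and k is their turnover number. Relative to full length at equal E, a truncation therefore gives

R = (f_truncated/f_full) × (k_truncated/k_full).

Reading R as catalytic ability assumes equal working fractions. But a partner may shield an aggregation-prone surface, and a truncation made without it may never recover. Then R approaches zero even if k is normal. The full-length control says nothing about f_truncated, and binding cannot establish it, since inactive protein may bind.

To protect f, supply the partner during synthesis. Co-express every construct with it, capture through a tag on the enzyme's unaltered end, and remove aggregates by gel filtration. Quantify both proteins, add partner until rates plateau, and calculate R against co-expressed full length.

Activity only after co-expression shows that catalysis does not require the region. Inactivity both ways suggests a requirement, provided an unaggregated complex formed. The evidence for such rescue is thin and its mechanism inferred, so compare both routes for each truncation.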